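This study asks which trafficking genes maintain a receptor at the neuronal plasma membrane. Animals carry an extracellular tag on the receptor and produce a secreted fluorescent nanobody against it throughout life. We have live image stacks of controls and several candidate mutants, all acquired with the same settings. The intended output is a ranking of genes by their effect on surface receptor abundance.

Before ranking any gene, we will establish which compartment supplies the fluorescence in controls. We will integrate background-subtracted punctate and diffuse signal, then classify puncta by overlap with a late endosome marker or the surface adaptor AP-2. Photobleaching a directly tagged receptor will support the assignment, since lateral diffusion refills membrane but not isolated vesicles. Poor recovery alone will not count, because surface clusters may be immobile.

A simple brightness ranking could put genes in the wrong order. Bound nanobody follows receptor inward and can accumulate there despite quenching and breakdown. At steady state, total signal is S(1 + kT), where S is surface fluorescence, k is the internalization rate constant and T is the lifetime of internal fluorescence. Abolishing uptake lowers that total unless S grows at least (1 + kT)-fold.

If control signal is mostly on the membrane, brightness will serve as a provisional surface estimate. If it is mostly internal, mutants with lower intensity and fewer puncta per micron will be listed as candidate uptake defects, pending checks of receptor expression, somatic retention and nanobody secretion.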